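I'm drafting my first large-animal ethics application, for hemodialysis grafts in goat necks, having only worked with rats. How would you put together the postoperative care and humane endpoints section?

I'd write it as a monitoring schedule followed by triggers, each with an action and a responsible person. Agree these starting points with your veterinarian.

1. Observe continuously until standing. Keep goats warm and sternal, and extubate once swallowing, since unlike rats they regurgitate and bloat.
2. Provide local anesthesia, meloxicam at 0.5 mg/kg daily for three to five days, and buprenorphine at 0.005 to 0.01 mg/kg about every six hours initially. Specify rescue analgesia, antibiotics and antithrombotics.
3. Check at least twice daily for a week, then daily, recording alertness, gait, appetite, rumination, feces, temperature, breathing, pain, wound and graft thrill. Weigh and scan weekly.
4. House with companions, without collars or feeders that trap the neck.
5. Call the vet for temperature above 40 °C, 12 hours without eating, swelling, lost thrill or narrowing of both jugulars. Head swelling, dullness, head pressing, ataxia, blindness and seizures are emergencies.
6. Euthanize for uncontrolled bleeding, airway compromise, severe neurological deficits, persistent recumbency, 20% weight loss, or pain, infection or heart failure unresponsive to treatment. State the method, usually intravenous pentobarbital overdose, and how death is confirmed.

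Prefer one graft per goat, since bilateral shunts can narrow both jugulars within about four weeks, causing brain edema. This may not hold everywhere, so scan both veins and examine the brain after any early death.

Say explicitly whether occlusion ends an animal's participation, since it is often painless, and cover compression and observation after any needling. Attach a one-page score sheet and out-of-hours rota, and request permission for wound re-exploration now so that it needs no later amendment.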